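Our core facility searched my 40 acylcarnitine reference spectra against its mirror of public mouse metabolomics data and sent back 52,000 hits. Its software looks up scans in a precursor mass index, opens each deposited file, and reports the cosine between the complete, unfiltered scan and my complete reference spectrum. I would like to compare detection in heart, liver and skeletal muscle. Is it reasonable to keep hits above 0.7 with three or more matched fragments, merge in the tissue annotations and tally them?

Yes, that is reasonable. What decides it is which peaks went into the score.

Some fast repository tools, including FASST, calculate their cosine on simplified spectra. A scan can then score well even though its original contains many peaks that your reference cannot explain. With that kind of output, you would have to retrieve the raw spectrum of every hit and score it again before tallying, and you might lose most of the list.

Your facility uses its index only to locate scans by precursor mass. The cosine itself comes from the two complete peak lists, so unexplained peaks have already counted against each match. There is nothing for a second round of scoring to correct.

Go ahead with your thresholds and merge the annotations. Say whether you are tallying spectra or samples, since one sample can yield many scans, and check that tissue differences do not simply follow instrument type. As with any spectral match, the identities are putative, so confirm the important ones against standards run under identical conditions.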